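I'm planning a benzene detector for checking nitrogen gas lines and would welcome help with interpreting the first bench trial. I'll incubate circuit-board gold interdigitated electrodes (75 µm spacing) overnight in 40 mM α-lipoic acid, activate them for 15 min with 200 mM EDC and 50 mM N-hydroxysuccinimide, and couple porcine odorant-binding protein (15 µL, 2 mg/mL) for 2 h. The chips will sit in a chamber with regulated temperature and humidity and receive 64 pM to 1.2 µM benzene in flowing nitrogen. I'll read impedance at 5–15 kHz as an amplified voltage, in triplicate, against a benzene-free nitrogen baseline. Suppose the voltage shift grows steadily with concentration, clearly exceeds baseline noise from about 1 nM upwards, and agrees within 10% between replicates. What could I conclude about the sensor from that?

You could conclude that the sensor gives a repeatable, concentration-dependent response to benzene in nitrogen, with a working detection threshold near 1 nM (roughly 25 ppb by volume) and a usable range up to 1.2 µM under your chamber conditions.

Humidity or temperature changes would be the obvious false signal for these electrodes, but you regulate both and compare against benzene-free nitrogen, so they are unlikely to produce a steady rise with dose. Agreement within 10% supports building a calibration curve, with readings below 1 nM reported as undetected. That is a successful first trial, and selectivity against other vapours and performance at your lines' humidity are the next stage of development.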